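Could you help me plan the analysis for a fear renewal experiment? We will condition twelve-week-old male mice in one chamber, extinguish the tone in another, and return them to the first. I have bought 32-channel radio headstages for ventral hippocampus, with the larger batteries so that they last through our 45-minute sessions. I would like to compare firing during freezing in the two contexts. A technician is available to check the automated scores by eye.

First establish that freezing will be recognizable with those batteries. Adult males can end up resting a headstage on the chamber floor or wall, head bowed or twisted. Your technician could not reliably tell fear from rest in that position, and either counting or discarding it would distort renewal.

1. Weigh the board, battery, connector, and cement together. Use the smallest workable battery, mounted low and centrally. The scant evidence gives no weight limit to rely on.

2. Before the main implants, video a few habituated, unconditioned mice for all 45 minutes, loaded and unloaded, adding a side camera. Compare activity, stillness, and propping. This step decides the design.

3. If propping appears or stillness exceeds its day-to-day range, reduce the load and repeat. Since you want firing within bouts, consider a counterbalanced tether and commutator.

4. Once posture is normal, calibrate scoring and check that conditioned tones raise immobility from a low baseline. Disclose ambiguous time and test renewal under both classifications.

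5. If ambiguity remains widespread, measure renewal in identically trained mice without headstages, and compare baseline-corrected tone responses between contexts in the recorded animals.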